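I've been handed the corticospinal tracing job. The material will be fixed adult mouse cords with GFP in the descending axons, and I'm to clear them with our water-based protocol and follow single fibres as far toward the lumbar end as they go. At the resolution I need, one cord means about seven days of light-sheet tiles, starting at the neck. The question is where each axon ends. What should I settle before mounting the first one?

I'll be calling an endpoint wherever a fibre disappears, so I need comparable visibility all the way down. With ordinary matching solution, GFP in cleared cord fades during the run. My lumbar tiles would be the dim ones, and I could record a termination where I had merely lost the signal.

That makes the medium my first job. With 1% EDTP (Quadrol), the signal looks steady over a run of this length. For 100 g, I need 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine, 1 g EDTP and 19 g water. Lipids come out first, then the cord goes into this mixture. The 2% agarose has to be made from it too, so I won't borrow anyone's plain stock.

I'll read the refractive index of the finished solution and check the cord's size in it, since I'm reporting distances. The additive doesn't abolish bleaching, so the laser stays low.

I'm ordering Quadrol today and mounting every cord with it.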